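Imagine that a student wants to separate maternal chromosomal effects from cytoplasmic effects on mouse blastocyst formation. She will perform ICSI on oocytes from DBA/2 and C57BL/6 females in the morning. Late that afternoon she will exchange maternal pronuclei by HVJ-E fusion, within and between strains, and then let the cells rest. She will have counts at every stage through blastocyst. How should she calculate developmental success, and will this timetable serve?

Follow a cell through the day to see what each count depends on.

Of N injected oocytes, a fraction s survives, and a fraction f of those forms two pronuclei and a second polar body. The supply of normal zygotes is Z = N × s × f.

Reconstruction can lower f when it comes earlier, as when metaphase II oocytes receive a spindle and recover before ICSI, an effect on which labs' results vary. This student moves pronuclei, which appear only after her oocytes have been fertilized. Thus f is fixed before reconstruction begins, and the later rest cannot alter it.

Next, let R of the zygotes serve as recipients. If a fraction u survives and fuses, there are F = R × u reconstructed embryos. If a fraction d of these becomes blastocysts, the final count is B = R × u × d. Rearranging gives d = B/F, the usual developmental rate, with immediate technical losses held separately in u.

The ordinary procedure supplies every term.

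1. Inject the oocytes, culture them and select normally fertilized zygotes.
2. In standard manipulation medium containing cytoskeletal inhibitors, open the zona and remove each recipient's maternal pronucleus, usually the smaller one nearer the polar body. Record R.
3. Take a donor maternal pronucleus with little cytoplasm, expose the karyoplast to HVJ-E and place it against the recipient's membrane.
4. Wash the cells, let them rest and count the fused survivors to obtain F.
5. Culture all groups for the same time in KSOM and count B.
6. Calculate B/F for each strain combination in each session.

She should keep her timetable and compare the between-strain rates with the within-strain rates, which reflect the same handling.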